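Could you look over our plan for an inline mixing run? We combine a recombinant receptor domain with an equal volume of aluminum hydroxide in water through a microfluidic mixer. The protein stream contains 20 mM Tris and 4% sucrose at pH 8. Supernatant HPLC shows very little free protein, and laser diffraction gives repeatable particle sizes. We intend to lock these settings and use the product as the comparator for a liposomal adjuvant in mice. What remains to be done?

Put salt into the process before you lock it. Adding 280 mM NaCl to the protein stream gives 140 mM after mixing, provided the protein stays soluble in that feed. Ionic strength is I = ½Σcz², summed over each ion's concentration c and charge z. Your present product comes to only about 5 mM, since sucrose is uncharged. Alum can be weakly immunogenic under those conditions despite excellent adsorption, giving the liposomes an unearned lead. Neither of your instruments measures potency.

Next, repeat the HPLC on the salted product and verify conformational epitopes. Accept 70–80% adsorption, but reconsider if most of the protein comes off or it precipitates. Fix the flow rates and holding time. Salt may enlarge the aggregates, so use diffraction to monitor consistency without aiming for a particular size.

Then select the buffer by mouse IgG at 0.1, 1 and 10 µg of antigen, holding aluminum constant and including protein alone. Direct support for salt comes from a single antigen and mouse strain, so run your original product alongside to see whether it matters here.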